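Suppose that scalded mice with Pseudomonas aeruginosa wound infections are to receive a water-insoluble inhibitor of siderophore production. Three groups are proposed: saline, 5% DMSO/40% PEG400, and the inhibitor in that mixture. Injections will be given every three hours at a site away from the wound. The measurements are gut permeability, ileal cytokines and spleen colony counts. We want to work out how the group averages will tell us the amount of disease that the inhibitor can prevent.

For any one readout, let S be the saline mean and E the reduction that the drug would produce in an inert carrier.

The proposed carrier contributes its own reduction, V. PEG400 at 40% stops this organism growing in culture, 5% DMSO slows it, and both dampen inflammation. Repeated injections can lower all these readouts despite dilution in the body. The vehicle mean is therefore S − V.

Some of the disease that the drug would prevent is now already gone. Call that fraction f. The drug group's mean becomes S − V − (1 − f)E, which gives two contrasts:

Saline − drug = V + (1 − f)E

Vehicle − drug = (1 − f)E

The first credits the drug with the solvent's work. The second removes V but cannot separate E from f, so even a perfectly matched control fails to recover E. If f is one half, detecting the remainder takes about four times as many animals at unchanged variance. If f approaches one, a useful drug looks inactive.

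We must therefore make V negligible by design, leaving nothing to overlap with the drug.

1. Start without DMSO or PEG, using 10–20% w/v hydroxypropyl-β-cyclodextrin in sterile water.
2. Add dry compound at dose divided by dosing volume. For example, 25 mg/kg at 10 mL/kg requires 2.5 mg/mL. Stir, check pH and tonicity, sterile-filter once clear, and assay concentration and stability.
3. If it will not dissolve, try a cellulose-based suspension or sesame oil, never intravenously.
4. Compare growth in each excipient, the complete vehicle and plain medium at equal nutrient levels, looking for slowing as well as arrest.
5. Estimate V against equal-volume saline in infected mice, using the intended route, schedule and readouts. Require it to be small relative to the expected E.
6. Retain both controls. If the original solvents are unavoidable, minimize total exposure and size groups for (1 − f)E.

Animal evidence is limited to one model with frequent dosing, so measure V for your own regimen and for any replacement vehicle.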